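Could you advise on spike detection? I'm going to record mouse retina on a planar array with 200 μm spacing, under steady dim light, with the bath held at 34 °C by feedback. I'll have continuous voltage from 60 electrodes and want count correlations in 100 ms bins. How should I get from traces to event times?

Temperature drift is the familiar worry with isolated retina, but your regulated bath covers it. Think instead about turning many linked analogue signals into yes-or-no events. If their baselines wobble together, they will sometimes pass the cutoff together, and afterwards those entries look like cooperation between the things being measured.

Your electrodes share tissue and saline, so thresholding each one separately could make ganglion cells seem more correlated than they are. In cortex, this can happen at twice your spacing, after median subtraction, while the waveforms look fine. I can only suspect it in retina, so first count crossings coinciding within ±0.5 ms. At 20 spikes/s, chance is about 2%.

Given an excess over many pairs, whiten before you detect. High-pass at 300 Hz, drop dead channels and subtract the median. Use an initial ZCA whitening to locate events over 3σ, and omit them from a second covariance estimate so that it describes background alone. Whiten everything with that, and try a negative threshold of 6σ. Whitening could distort real submillisecond synchrony, which matters in a tissue with gap junctions, so compare rates, waveforms and cross-correlograms before and after.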